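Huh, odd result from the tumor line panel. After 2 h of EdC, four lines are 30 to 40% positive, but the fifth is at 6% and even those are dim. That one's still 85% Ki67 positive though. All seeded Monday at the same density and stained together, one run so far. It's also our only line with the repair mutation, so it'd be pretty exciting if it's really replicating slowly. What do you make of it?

My best bet is that the fifth line handles EdC poorly, since EdC can label well in one line and barely at all in another. It largely enters DNA after conversion to EdU, so low cytidine or dCMP deaminase activity can give few, dim positives despite normal replication. Weak uptake, or kinases that phosphorylate the analog poorly, could look similar. In each case little label reaches the DNA, so a stronger click reaction won't fix it.

Slow replication or arrest comes next. Ki67 can't settle that, since it can stay high in stalled cells, but slower forks alone should dim the signal without removing most positives. A bad well or mycoplasma is also possible, so use fresh cultures and test them.

I'd run that line and one good line with 10 µM EdC, EdU or BrdU in separate duplicate wells for 2 h, at about 50% confluence. Include no-label controls and measure DNA content with DAPI.

If EdU and BrdU look normal, it's EdC metabolism, and you can switch the panel to EdU. If all three are low and few cells lie between G1 and G2 DNA content, fewer really are in S phase. If mid-S cells are plentiful but dim, suspect slow synthesis or poor nucleoside salvage. Cell counts over three days provide a check that needs no label.

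If the defect holds up, measure fork speed with DNA fibers. With only one mutant line, you'd then need a rescue or isogenic pair to pin it on the mutation.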